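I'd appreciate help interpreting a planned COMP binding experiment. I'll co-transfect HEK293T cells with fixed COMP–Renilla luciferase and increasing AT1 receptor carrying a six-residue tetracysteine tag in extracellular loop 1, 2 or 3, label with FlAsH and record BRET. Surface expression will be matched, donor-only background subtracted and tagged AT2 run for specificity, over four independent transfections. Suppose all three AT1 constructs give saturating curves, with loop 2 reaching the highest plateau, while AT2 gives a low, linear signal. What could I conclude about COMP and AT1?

I first ask what would make the curves saturate. With donor fixed, random encounters tend to give a roughly linear rise as acceptor increases, whereas association levels off as the available donor becomes occupied. AT1 shows the second pattern and AT2, at matched surface expression, shows the first, which argues against simple crowding.

Could the tags be producing an abnormal receptor? An insert containing four cysteines could disturb a loop, especially loop 2, which carries a conserved disulfide and helps bind angiotensin II. But to explain this result, three different insertions would each have to create an association with COMP that tagged AT2 lacks, while still allowing surface delivery. I find that unlikely. Damage would more plausibly weaken binding in one construct, and a signalling check matters mainly if you go on to make functional claims.

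Next I consider the higher loop 2 plateau. Maximum BRET depends on distance, orientation and the fraction of tags labelled. FlAsH needs reduced cysteines, and extracellular ones oxidise readily, so labelling can differ between loops even at equal expression. The loops also lie close together compared with the size of a COMP pentamer, and the distance being sensed is to the luciferase, which may be far from the binding surface. These effects could easily reorder the plateaus, although they would not readily explain saturation at all three positions.

I would conclude that COMP associates selectively and saturably with AT1 in these cells, bringing the labels within roughly 10 nm. That is good evidence for a shared complex and is consistent with binding, though BRET cannot exclude a bridging protein. Loop 2 is the most efficient reporting position, but identifying it as the binding site would take loop swaps, mutations or competition experiments.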